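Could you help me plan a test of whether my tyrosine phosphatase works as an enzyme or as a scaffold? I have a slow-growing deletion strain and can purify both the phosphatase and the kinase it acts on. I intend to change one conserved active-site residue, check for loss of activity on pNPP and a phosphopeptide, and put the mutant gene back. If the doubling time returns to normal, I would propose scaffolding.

The customary check uses artificial substrates alone, and it can pass a mutant that still works on its real target. Php1 H64A is inactive on both of your proposed substrate types, yet dephosphorylates its partner kinase in vitro. With a mutant like that, normal growth could reflect ordinary catalysis.

Make several active-site substitutions and let your kinase decide among them. Start by finding conditions in which wild type removes phosphate from the purified, phosphorylated kinase. Then run each mutant under those conditions, beside wild type and a tube without enzyme.

Immunoblot for phosphotyrosine and total kinase. Divide the first signal by the second in each lane, and divide that ratio by the one from the enzyme-free tube. This gives the fraction of phosphate remaining, which stays near one for a dead mutant. Discard any candidate that lowers it, however blank its pNPP assay looks.

Put a mutant that passes into the deletion strain, with wild type in parallel. If both restore growth, propose a noncatalytic role. If only wild type does, and the mutant is present and folded in cells, conclude that growth probably depends on catalysis.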